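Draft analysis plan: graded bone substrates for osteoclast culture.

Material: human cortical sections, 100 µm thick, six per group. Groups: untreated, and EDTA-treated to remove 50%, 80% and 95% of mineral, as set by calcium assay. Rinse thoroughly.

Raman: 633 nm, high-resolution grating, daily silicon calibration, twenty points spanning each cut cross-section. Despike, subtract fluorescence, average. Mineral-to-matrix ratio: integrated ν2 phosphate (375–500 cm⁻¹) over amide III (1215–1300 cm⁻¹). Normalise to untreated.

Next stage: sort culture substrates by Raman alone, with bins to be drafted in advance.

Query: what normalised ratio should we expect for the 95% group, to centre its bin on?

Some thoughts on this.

Simple proportionality gives 0.05, provided the sampling is representative, the denominator stays steady and the numerator comes only from mineral.

EDTA works inward from the surfaces, so the remaining mineral probably lies in a thin core. Surface spectra would miss it, but your points span the cross-section. A core around 5 µm thick may catch only one of twenty points, which adds scatter without an obvious systematic bias. Thorough rinsing should remove EDTA and dissolved phosphate, while the collagen stays. Amide III may change somewhat on demineralisation, but that would rescale a small number only modestly.

The numerator is more troublesome. You integrate everything between 375 and 500 cm⁻¹, and collagen itself has weak, broad skeletal bands in that region. In intact bone they are a minor part of the area. With 95% of the mineral gone and the collagen retained, they could equal or exceed the remaining phosphate signal. Fluorescence subtraction will not reliably remove real Raman bands, and neither a fine grating nor silicon calibration separates features that intrinsically overlap. Even mineral-free bone should therefore give a ratio above zero.

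If that floor is a fraction f of the untreated ratio, your group should read about 0.05 plus 0.95 times f. Purely for illustration, floors of 0.1 and 0.2 would give roughly 0.15 and 0.24. A bin centred on 0.05 could then send correctly prepared 95% sections into the nominal 80% bin.

I am fairly confident the ratio will exceed 0.05, plausibly by severalfold. My rough guess is 0.1 to 0.25, but it depends too much on your baseline procedure to fix a centre now. Add fully demineralised sections, confirmed by calcium assay and processed identically, to measure f. Draft the centre as 0.05 plus 0.95 times that floor, and check that your assayed 80% and 95% groups actually separate before sorting by Raman alone.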